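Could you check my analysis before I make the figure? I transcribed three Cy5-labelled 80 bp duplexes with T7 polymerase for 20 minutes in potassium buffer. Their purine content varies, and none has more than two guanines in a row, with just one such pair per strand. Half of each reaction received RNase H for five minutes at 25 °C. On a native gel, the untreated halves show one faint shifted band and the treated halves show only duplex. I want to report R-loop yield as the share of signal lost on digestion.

RNase H cuts RNA paired with DNA, so the signal it removes measures R-loops provided that digestion is complete. That condition can fail when the displaced strand folds into a stable G-quadruplex, especially one with short loops. Some R-loops then survive mild treatment and must be counted from the undigested lane.

Your strands lack the repeated guanine runs needed to build such a structure, and your shifted band clears completely. Go ahead with the subtraction.

1. Image the Cy5 directly and subtract local background.
2. In each lane, divide the signal at the shifted position by the total DNA signal.
3. Calculate R-loop % = 100 × (untreated fraction − treated fraction).
4. Report the value for each duplex with the 20 minute transcription time and your digestion conditions.

Show untranscribed DNA in the figure so that readers can see that the shift depends on transcription. Digestion results vary between laboratories and enzymes, so confirm in each repeat that the treated lane still clears. For these templates, RNase H sensitivity is a reasonable criterion.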